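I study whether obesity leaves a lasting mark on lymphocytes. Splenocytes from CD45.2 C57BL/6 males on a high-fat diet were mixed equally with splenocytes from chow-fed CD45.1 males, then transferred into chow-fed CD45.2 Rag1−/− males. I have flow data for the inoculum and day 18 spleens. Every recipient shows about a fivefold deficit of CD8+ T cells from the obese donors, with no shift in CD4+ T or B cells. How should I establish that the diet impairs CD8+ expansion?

Reporting a fivefold diet effect would blame the food for a gap that the donor strains might produce by themselves. In CD45.2 Rag1−/− hosts, ordinary CD45.1 CD8+ cells can end up two to ten times as abundant as ordinary CD45.2 cells. CD4+ and B cells remain even when this happens, so they cannot serve as controls. Agreement among recipients does not settle it either, because the strain bias is reproducible too.

1. Add a group receiving cells from chow-fed CD45.2 donors, ideally littermates of the obese mice. Use the same CD45.1 competitor pool, host strain, sex, cell dose and harvest day. This is the essential change, and it belongs in every repeat.
2. Measure the CD45.2/CD45.1 ratio within each lineage in each inoculum and spleen. Equal splenocyte numbers do not guarantee equal CD8+ numbers.
3. Calculate L = log2(spleen ratio/inoculum ratio) for each recipient. Background alone can put CD8+ values around −1 to −3.3, and your result is about −2.3.
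4. Subtract mean L in the chow group from mean L in the high-fat group. Report that difference with a confidence interval, treating experiment as a block. It estimates the diet effect provided that diet and background effects multiply.
5. Choose group sizes from the scatter in your own controls. Do not borrow a correction factor, since the bias is variable, unexplained and supported by little evidence.
6. Confirm by feeding the diet to CD45.1 donors, or by placing obese and lean donors' cells with the same marker into separate hosts. Separate transfers may miss a defect that needs competition.
7. Obtain absolute counts and measure division and death before using the word expansion. Ratios can move without net growth.

For now, describe the CD8+ skew as confounded with congenic background, and the other lineages as showing no detectable effect in this assay.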